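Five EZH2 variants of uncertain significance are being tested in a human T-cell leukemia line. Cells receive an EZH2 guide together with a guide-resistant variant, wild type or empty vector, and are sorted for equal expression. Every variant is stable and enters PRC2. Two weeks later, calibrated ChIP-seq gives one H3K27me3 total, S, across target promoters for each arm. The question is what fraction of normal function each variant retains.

Each total combines EZH2's contribution with background, and subtraction cancels only background that is shared. Knockout can elevate EZH1, while rescue, active or inactive, lowers it again. Variants therefore share their background with an equally expressed, assembling, catalytically dead rescue. Include one, such as Y731F, and within each replicate obtain a = (S_variant − S_dead)/(S_WT − S_dead).

If empty vector scores f on this scale, zeroing on it turns a into (a − f)/(1 − f), so positive f hurts weak variants most. Measure f yourself, because its generality and EZH1's causal role remain unestablished.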